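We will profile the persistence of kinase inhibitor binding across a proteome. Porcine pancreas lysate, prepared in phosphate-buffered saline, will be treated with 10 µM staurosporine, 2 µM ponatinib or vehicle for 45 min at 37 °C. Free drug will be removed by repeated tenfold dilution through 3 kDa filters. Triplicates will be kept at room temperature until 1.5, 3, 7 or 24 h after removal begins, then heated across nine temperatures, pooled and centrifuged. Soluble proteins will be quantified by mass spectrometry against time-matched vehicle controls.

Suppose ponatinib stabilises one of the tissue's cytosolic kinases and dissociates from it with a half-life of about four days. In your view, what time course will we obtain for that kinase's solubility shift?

Dissociation alone would leave about 99%, 98%, 95% and 84% of the initial occupancy at the four times, giving a nearly flat shift. That prediction requires the kinase to remain intact.

Pancreas makes this unlikely. Homogenisation mixes cytosolic proteins with enormous stores of digestive zymogens, and a little active trypsin can activate the rest. Phosphate-buffered saline provides a permissive pH, and no protease inhibitors are specified. The 45 minutes at 37 °C encourages activation, while the 3 kDa filters retain the proteases alongside their substrates. Digestion then continues at room temperature and during the early part of heating. To distort the result, it need only be appreciable within a day, whereas substantial damage within hours is likely here.

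Time-matched vehicle controls correct for equal losses, but cannot restore a folded kinase. Fragments that stay soluble regardless of heating contribute peptides equally to both samples, pulling the ratio towards one. Ponatinib might temporarily protect its target from cleavage, even enlarging the early ratio, but this would also be unrelated to dissociation. Rebinding of drug retained by lipids or filters matters little, since it could add at most the missing 16% of occupancy.

The likeliest result is a shift that is already weak or erratic early on and collapses over hours, or a kinase that becomes unquantifiable, falsely suggesting brief binding or none. The exact timing requires a test. Prepare lysate cold with broad protease inhibition, replenish it during washes, and follow unheated kinase integrity and a continuously drugged control for 24 hours. If either deteriorates, use a less proteolytic tissue.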